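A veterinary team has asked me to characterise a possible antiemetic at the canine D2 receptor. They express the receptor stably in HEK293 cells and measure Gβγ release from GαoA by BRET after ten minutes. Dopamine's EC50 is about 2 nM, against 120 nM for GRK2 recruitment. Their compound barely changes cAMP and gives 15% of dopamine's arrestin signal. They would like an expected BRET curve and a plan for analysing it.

The most useful clue is dopamine's sixtyfold difference in potency. It suggests that the dog receptor couples to GαoA with plenty of receptors to spare. Nudging the arrestin figure up to 50% or 60% would probably leave me dozens of points too low, because even slight activation can saturate such a sensor. I will draw a full-height curve, reaching 95–100% of dopamine, despite the cAMP result.

I will not slide the compound's EC50 sixtyfold to the left, since weak agonists usually shift less than the reference. The dilution series should reach about 10 µM, and the fit should estimate the top freely.

This remains a prediction. Reports from different laboratories are mixed, and I cannot assume that species behave identically. The team should repeat dopamine alongside aripiprazole, confirming that the latter is partial in canine receptor recruitment assays. If both reach the same GαoA maximum, height cannot rank efficacy. Earlier reads, lower expression or native dog tissue might still give partial responses.

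To learn how strong an agonist the compound really is, I will use the less amplified Gαi1 and arrestin readouts. I want a common read time, because slow binding can imitate pathway preference, and consistent GRK2 expression, because it strongly affects arrestin recruitment.

For bias, each pathway gets a global fit to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. In this operational model, A denotes concentration, τ efficacy and KA the functional dissociation constant. The system maximum Em and slope n are common to the agonists. I then take Δlog(τ/KA), the compound's log(τ/KA) minus dopamine's, and test whether it differs significantly between pathways. Any preference involving GαoA gets checked with Gαi1, and a missing response leaves the comparison unquantified.

My covering note will explain that a full GαoA curve is entirely compatible with a weak, unbiased agonist.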